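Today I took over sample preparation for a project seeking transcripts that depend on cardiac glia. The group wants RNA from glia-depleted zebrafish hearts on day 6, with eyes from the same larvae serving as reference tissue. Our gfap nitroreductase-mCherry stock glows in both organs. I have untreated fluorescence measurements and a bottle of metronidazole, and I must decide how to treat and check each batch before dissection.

Immersion would damage my reference tissue, so I will pilot caudal vein injections on days 3 to 5. That route can supply the cardiac selectivity gfap lacks. Dividing dose by body volume overlooks the bolus reaching the heart first, and permeability alone cannot tell me whether retinal cells will die. Before dissecting, I will compare background-corrected mCherry in both organs with vehicle-injected siblings and choose the lowest dose that depletes the heart. Partial retinal loss remains possible, so I will accept the eyes only if the confidence interval excludes a loss large enough to matter.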